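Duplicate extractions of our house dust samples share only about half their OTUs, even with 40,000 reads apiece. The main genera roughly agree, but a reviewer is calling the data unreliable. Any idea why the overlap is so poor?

Most likely the unshared OTUs are very rare ones, which count as much as dominant ones in an overlap figure. Sharing half is common for dust and can coexist with good agreement in composition. I'd consider these causes, in order:

1. Rare organisms are being sampled by chance. An OTU with two reads in one duplicate can easily have none in the other. Pool each pair's reads, split them randomly in two many times and calculate the overlap. If that also gives about half, read sampling accounts for the mismatch.

2. Errors are inflating that rare tail. Sequencing errors and chimeras create OTUs that seldom recur, and the splitting test won't distinguish them from real ones. Reprocess with DADA2, or tighten quality and chimera filtering and drop singletons. If you used QIIME 1 uclust, change pipeline, as it can leave many spurious OTUs despite mild filtering. If you ran a mock community, see whether it yields far more OTUs than strains, and check any extras for chimeras and contamination. Don't raise an abundance cutoff just to make its count right, since its abundant members survive cutoffs that could remove real, rare dust taxa.

3. There was little amplifiable template. Those 40,000 reads may come from very few molecules, making dropout and reagent contamination more important. Check whether the worst pairs have the lowest 16S qPCR values or resemble your blanks. Screen with decontam, and pool triplicate PCRs for any repeats.

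4. The aliquots really differed. Dust is patchy, so suspect this if abundant OTUs disagree despite good yields. Sieve and mix it before splitting, and standardise bead beating.

Start by calculating the fraction of reads belonging to shared OTUs in each pair, then recalculate overlap for OTUs reaching 0.1% in either duplicate. If both are around 90% or higher, the disagreement is mainly in the tail.

Give the reviewer those figures, the overlap expected from random splitting, and Bray-Curtis distances within pairs versus between houses. Then show whether your conclusions hold without the rare OTUs, trying a few cutoffs since none suits every community. If duplicates still disagree substantially, analyse at genus level and drop claims that depend on richness or the presence of rare taxa.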